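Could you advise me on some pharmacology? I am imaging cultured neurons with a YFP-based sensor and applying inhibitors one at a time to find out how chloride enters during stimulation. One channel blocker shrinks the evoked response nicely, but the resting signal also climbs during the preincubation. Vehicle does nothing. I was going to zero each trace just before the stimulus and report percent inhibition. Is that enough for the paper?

Measure responses from the settled baseline, but report the climb too, because it may be real chloride. Although it is easy to write off as acid quenching, a blocker can depolarize the membrane and increase entry through the pathways it spares. Just 10 mV adds about 50% to the equilibrium concentration.

Give priority to two experiments, both with tetrodotoxin and matched vehicle.

First, apply the blocker alone in a gluconate-based solution containing about 8 mM chloride. This largely removes the inward drive, so true influx should vanish. A climb that remains points toward pH or the compound's optical properties. Follow pH independently, as the solution change can affect it.

Second, record in current clamp with blocker, agonist and both. This reveals whether the drug depolarizes resting cells, and whether your smaller response merely reflects weaker excitation. Use gramicidin patches to establish that voltage lies above chloride reversal, which may not hold in immature or chloride-loaded neurons.

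The voltage explanation rests on sparse evidence, so test whether voltage clamp prevents the climb before asserting it. Finally, compare several blockers before naming a pathway, since none is specific.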